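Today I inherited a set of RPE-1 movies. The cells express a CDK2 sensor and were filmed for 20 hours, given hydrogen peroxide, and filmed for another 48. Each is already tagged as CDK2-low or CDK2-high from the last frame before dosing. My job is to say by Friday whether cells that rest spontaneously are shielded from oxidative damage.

These traces come from cells that keep making decisions after dosing, and peroxide can send many cycling ones into quiescence. Their improved survival would be credited to the CDK2-high tag, hiding protection. So I'll follow the sensor to the end, through daughters, and plot survival separately for lineages that were already quiescent, became quiescent or kept cycling. Since converting takes time, I'll also compare survival onward from a fixed later frame. Finally, I'll check whether p21 knockouts, which lack spontaneous quiescence, die more than wild type under peroxide, allowing for vehicle differences.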